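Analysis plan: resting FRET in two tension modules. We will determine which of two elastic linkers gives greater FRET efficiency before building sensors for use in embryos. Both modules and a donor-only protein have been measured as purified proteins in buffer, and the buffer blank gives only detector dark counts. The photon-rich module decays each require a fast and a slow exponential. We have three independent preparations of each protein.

A fast decay component can come from autofluorescence or from strongly quenched donors. In tissue, autofluorescence is the probable source, so its lifetime is estimated across the field and excluded from the reported value. Our proteins are purified and the blank is dark, so both components belong to the sample protein and will be retained.

We will fit with the instrument response and a constant background, calculate the usual amplitude-weighted mean, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), and compare E = 1 − τ/τ(donor-only) between linkers, using preparations as replicates.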